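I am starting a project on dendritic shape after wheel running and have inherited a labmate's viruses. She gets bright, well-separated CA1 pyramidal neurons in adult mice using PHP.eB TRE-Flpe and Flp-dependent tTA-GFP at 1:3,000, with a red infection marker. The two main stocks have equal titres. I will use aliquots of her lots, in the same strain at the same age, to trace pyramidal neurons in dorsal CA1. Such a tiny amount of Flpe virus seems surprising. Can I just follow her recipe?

Yes, follow it. Borrowed recipes fail when they are moved to a different cell type, because cells vary in how readily leaky Flpe starts the tTA feedback loop. Purkinje cells, for instance, need a driver:amplifier ratio near 1:30, roughly 30–300 times more driver than suits hippocampus. You are targeting the same CA1 neurons with the same lots, so that concern does not apply. Her 1:3,000 also sits within the usual CA1 range of 1:10,000 to 1:1,000.

1. Dilute the Flpe driver 1,000-fold. Three successive tenfold steps are easier to pipette accurately than one large step.

2. Mix 3 µl of undiluted GFP amplifier, 1 µl of that diluted driver and 1 µl of twofold-diluted red marker.

3. Check the arithmetic. The ratio is (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume). Equal titres cancel, leaving (1 ÷ 1,000) ÷ 3, or 1:3,000.

4. Use the mixture at that strength. The amplifier should remain about 60% of the volume, since thinning the whole mixture reduces activation nonlinearly.

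5. Inject about 250 nl into dorsal CA1, and examine native fluorescence after three weeks.

6. Count green cells among red pyramidal neurons as a routine check. Expect a small minority, up to about a tenth. If the red signal is weak, look at your injection technique first.

7. Trace cells a little away from the injection centre, where arbors overlap less, and apply the same selection rule to runners and controls.

The small amount of driver is enough because Flpe only has to start the loop. Feedback and the plentiful amplifier then supply the brightness. You do not need a new titration for this project. If the running schedule keeps animals well beyond three weeks after injection, check cell health, because prolonged tTA and Flpe expression may be toxic.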